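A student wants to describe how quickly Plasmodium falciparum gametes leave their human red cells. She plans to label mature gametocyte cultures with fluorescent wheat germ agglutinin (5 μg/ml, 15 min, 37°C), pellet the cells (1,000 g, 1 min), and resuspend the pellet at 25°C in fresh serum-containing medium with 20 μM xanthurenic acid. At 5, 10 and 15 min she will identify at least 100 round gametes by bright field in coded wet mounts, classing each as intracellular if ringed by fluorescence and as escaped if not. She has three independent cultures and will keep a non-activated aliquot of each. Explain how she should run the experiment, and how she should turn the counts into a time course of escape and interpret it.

I'll follow the label first. Wheat germ agglutinin binds the red cell's abundant sialylated glycoproteins and cannot reach the enclosed parasite. Could leftover lectin then coat escaped gametes? Removing the supernatant discards most of it, serum glycoproteins compete for the rest, and gametes lack a comparable sugar coat. A false ring would have to rival red cell staining, which seems unlikely.

Next I follow the parasites. They enter her count only after rounding, and males leave it as they release microgametes. Cultures are usually female-biased, so this loss should be modest, but I would tally exflagellating males and remaining crescents separately.

She should keep everything at 37°C through labelling and pelleting, remove the supernatant thoroughly, and start the clock on resuspension at 25°C. The non-activated aliquot stays warm and should show outlined crescents, confirming labelling. At each time she should find round gametes by bright field, then check fluorescence, counting a surrounding ring as intracellular and an adjacent remnant as escaped. Photographing fields quickly and recording actual times will stop the time points blurring together.

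For each culture and time, percentage escape is 100 times the unringed gametes divided by all round gametes scored. She should plot the three curves with their mean and spread, treating the non-activated aliquot as a labelling check. I expect escape to rise, with most gametes free by about 15 minutes. She can read this as the time course of red cell exit among rounded, mainly female gametes, with the half-time bracketed to about five minutes.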